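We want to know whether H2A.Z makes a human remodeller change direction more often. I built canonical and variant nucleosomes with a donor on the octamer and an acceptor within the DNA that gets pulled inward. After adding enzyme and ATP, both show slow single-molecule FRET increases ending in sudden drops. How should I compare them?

First establish whether those drops are reversals, because an incoming dye can hinder sliding and cause failed attempts. For each histone type, compare labelled and unlabelled nucleosomes in matched native-gel sliding reactions, calculating product intensity over total nucleosome intensity. If labelling lowers that fraction, do not count drops as direction changes.

Also image enzyme without ATP and with a non-hydrolysable analogue. Mere binding can produce roughly half the increase and just as many drops, so assign only the excess to hydrolysis. Evidence for dye interference is limited and mixed, so test both substrates.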